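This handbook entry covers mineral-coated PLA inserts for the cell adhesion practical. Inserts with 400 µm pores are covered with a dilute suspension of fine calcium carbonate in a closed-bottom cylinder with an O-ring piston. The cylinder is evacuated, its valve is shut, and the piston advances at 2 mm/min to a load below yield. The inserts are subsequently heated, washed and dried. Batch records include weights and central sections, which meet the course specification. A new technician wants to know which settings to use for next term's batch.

A slurry can thicken by drainage during pressing only if its water has somewhere to go. In draining moulds, this is the suspected reason that concentrated slurry coats poorly at 1–5 mm/min and needs about 100–200 mm/min. Our cylinder is sealed, so that reason for speeding up is absent. Use the established settings.

1. Weigh the dry inserts, because coating is measured by the change in mass.
2. Inspect the O-ring and stir the suspension as usual, so the vessel holds and each insert receives similar solids.
3. Evacuate and shut the valve, since trapped air would resist filling.
4. Advance at 2 mm/min to the usual load. Pressure climbs sharply in confined liquid, and slow travel makes stopping easier.
5. Apply the normal heating cycle to embed the particles. Do not extend it, because the pores will narrow.
6. Cool, sonicate and dry, so loose grains and water are not counted as coating.
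7. Record mass gained divided by final mass, and section one insert, because weight alone does not show where the mineral lies.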